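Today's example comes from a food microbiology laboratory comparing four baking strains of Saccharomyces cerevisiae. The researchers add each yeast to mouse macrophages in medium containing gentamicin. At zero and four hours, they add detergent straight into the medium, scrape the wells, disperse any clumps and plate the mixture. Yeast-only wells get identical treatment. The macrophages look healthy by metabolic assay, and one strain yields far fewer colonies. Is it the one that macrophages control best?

We ordinarily divide final colonies by starting colonies and call the lowest ratio the poorest survivor, and that can mislead when an antibiotic kills whatever comes out of the cells. With susceptible bacteria under continuous gentamicin, live exit masquerades as clearance, even in a monolayer with normal metabolism. There you would remove the drug briefly, check for extracellular division, and plate medium and lysate separately.

But look at the organism. This is yeast, and gentamicin at culture concentrations does not kill it. A yeast cell that leaves a macrophage remains alive in the medium, and that medium goes into the sample. It forms a colony wherever it happened to be at harvest. Exit cannot explain the missing colonies, and withdrawing the drug would tell you nothing new.

So do the familiar calculation. Divide each strain's four-hour count by its starting count, then divide by the same ratio from its yeast-only wells to allow for growth. If our strain is still lowest across independent repeats, report that these macrophages control it best.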